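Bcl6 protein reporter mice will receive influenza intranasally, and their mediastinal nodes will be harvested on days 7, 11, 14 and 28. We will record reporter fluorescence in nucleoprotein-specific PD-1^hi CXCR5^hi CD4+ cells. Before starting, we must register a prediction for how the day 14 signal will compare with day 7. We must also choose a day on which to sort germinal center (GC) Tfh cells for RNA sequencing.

We predict that Bcl6 within this gate will be far higher on day 14. An unchanged gate might suggest an unchanged signal, but its day 7 occupants precede GCs and carry only the moderate Bcl6 induced by priming. Maximal expression follows interaction with B cells. Memory precursors should barely dilute the signal, as they mostly lie in lower gates.

Holding gates and detector settings constant, we will report mean reporter intensity for naive (N), intermediate PD-1+ CXCR5+ (I) and high-gate (H) cells, together with (H − N)/(I − N). This should be near 1 on day 7 and well above 1 on day 14. Bcl6 may slip by day 28 if GCs are receding.

Sorting is provisionally set for day 14. It will go ahead only if H clearly exceeds I and both GC B cell counts and GL7+ IgD-negative areas confirm GCs.

Not every lab sees the same pattern, so a small preliminary cohort will verify the direction and measure the fold change before we commit to sequencing.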